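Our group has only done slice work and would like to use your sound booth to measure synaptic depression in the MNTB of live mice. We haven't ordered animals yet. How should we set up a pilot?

I'd start with about six wild-type mice aged 30 to 60 days, recording juxtacellularly, which captures both the calyceal prespike and the EPSP. Choose C57BL/6J. Cells in 129S2 × C57BL/6J hybrids tend to fire faster at rest, probably leaving their synapses already depressed. CBA/CaJ keeps its hearing longer, but check its resting rates and depression before committing.

1. Confirm ethical approval and arrange surgical training before ordering.
2. Calibrate sound at the ear tube and check click ABRs.
3. Use ketamine-xylazine (about 100/10 mg/kg intraperitoneally), maintain 37°C, and approach ventrally after tracheotomy. Practise on cadavers first.
4. Search with contralateral noise and 5 to 7 MΩ pipettes.
5. Record a minute of silence, then twenty 400 ms bursts each at 40, 60 and 80 dB SPL, three seconds apart.

Aim for one or two stable cells per mouse. Expect less depression than in slices, because calcium is lower and the synapse is already spontaneously active. Analyse cells resting below about 20 Hz separately, as they usually depress most.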